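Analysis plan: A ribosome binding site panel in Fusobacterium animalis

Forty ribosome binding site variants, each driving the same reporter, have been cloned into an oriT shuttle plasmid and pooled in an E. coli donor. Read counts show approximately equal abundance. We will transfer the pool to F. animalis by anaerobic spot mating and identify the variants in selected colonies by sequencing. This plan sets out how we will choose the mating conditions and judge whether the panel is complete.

The default recipient preparation will be 15 minutes in 12% (vol/vol) ethanol, followed by a wash before contact with the donor. We anticipate something like a fourfold improvement. A 42°C shock, although useful in some other bacteria, is not expected to provide that gain.

Because support for this dose is limited, we will first split three independent cultures into treated and untreated halves. Viable counts will be taken before and after exposure. The deciding outcome will be total transconjugants per mating. Transconjugants per recipient will also be reported, but cell death alone can inflate that ratio. Poor survival will prompt a shorter or weaker exposure.

The collection target follows from k × ln(20k), which gives about 95% probability of complete recovery. With k = 40, we need about 270 independent transconjugants. At an untreated efficiency of 10^-8 to 10^-7, this requires 2.7 to 27 billion recipients. We will revise that input using the pilot yield and add a margin for sibling colonies and unequal abundance.

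The panel will count as complete only when genotyping has identified all forty variants.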